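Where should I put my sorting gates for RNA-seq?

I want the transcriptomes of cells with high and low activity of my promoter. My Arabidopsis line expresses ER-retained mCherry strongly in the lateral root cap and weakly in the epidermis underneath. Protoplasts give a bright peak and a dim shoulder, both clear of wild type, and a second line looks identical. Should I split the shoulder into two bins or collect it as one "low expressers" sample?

Best answer: First check that the shoulder expresses anything. ER-targeted constructs can also produce free mCherry, which crosses plasmodesmata before you digest the tissue. Both lines would do it, and your "low expressers" could simply be neighbors.

In intact roots, take thin, magnified confocal sections through epidermal nuclei, exposing for those cells. A network around a dark nucleus supports expression. Filled nuclei and cytoplasm beside ER-patterned cap cells suggest import, without excluding weak transcription. No established intensity gate separates the two, so in that case rebuild with ER-targeted YFP and check whether the shoulder survives at comparable sensitivity.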